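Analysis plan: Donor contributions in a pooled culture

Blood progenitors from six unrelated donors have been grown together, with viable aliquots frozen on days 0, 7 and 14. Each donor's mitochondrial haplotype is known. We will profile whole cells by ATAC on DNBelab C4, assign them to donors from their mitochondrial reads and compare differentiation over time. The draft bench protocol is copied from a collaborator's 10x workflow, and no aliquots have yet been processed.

We will replace the borrowed protocol's formaldehyde with precooled absolute methanol, using 1 mL for 10 minutes on ice. Cells will then be rinsed, permeabilized with 0.1% NP-40, washed and tagmented. On C4, formaldehyde cuts the mitochondrial share severalfold, which would leave more cells unassigned, and gives weaker transcription start site enrichment. Crosslinks may hinder PCR after encapsulation. Because supporting evidence is sparse, we will first split one aliquot between fixatives and compare assignment rates. A human–mouse mixture must also show under 1% mitochondrial contamination before we trust donor labels.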